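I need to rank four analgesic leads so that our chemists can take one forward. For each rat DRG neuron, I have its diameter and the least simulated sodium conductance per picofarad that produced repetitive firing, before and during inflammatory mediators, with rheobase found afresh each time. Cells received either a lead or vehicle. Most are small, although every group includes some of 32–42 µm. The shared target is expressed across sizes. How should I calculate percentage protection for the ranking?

Split the cells by size first, and rank on those above 30 µm. Mediators roughly halve their threshold, whereas small neurons already sit near their tipping point, so protection calculated from them divides by a tiny, noisy shift.

For each cell, calculate Δ = before − during, keeping thresholds that reach zero and avoiding logarithms. Estimate protection as 100 × (1 − mean Δ with lead/mean Δ with vehicle), accounting for baseline differences and reporting confidence intervals. Evidence for the size split is limited, so check it in your vehicle cells. Add larger cells if the ranking remains uncertain.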